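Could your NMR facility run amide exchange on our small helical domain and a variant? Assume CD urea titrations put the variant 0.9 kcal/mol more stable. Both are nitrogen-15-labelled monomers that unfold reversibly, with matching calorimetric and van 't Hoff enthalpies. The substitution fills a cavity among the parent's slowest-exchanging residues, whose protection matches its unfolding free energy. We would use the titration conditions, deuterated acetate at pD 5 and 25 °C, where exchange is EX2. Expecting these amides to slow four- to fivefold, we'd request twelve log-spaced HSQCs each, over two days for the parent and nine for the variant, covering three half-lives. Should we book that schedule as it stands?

At 25 °C, RT is about 0.59 kcal/mol, so 0.9 kcal/mol predicts roughly 4.6-fold slower exchange. That conversion requires EX2 behaviour and amides that exchange through global unfolding. EX2 is given, and the parent's slowest amides have protection matching its unfolding free energy, so both conditions start out satisfied.

Could stabilisation expose another route? If global unfolding becomes rarer, a local opening or intermediate might take over and cap the slowing. But the calorimetric and van 't Hoff agreement supports two-state unfolding for both proteins, the gain is modest, and the filled cavity sits among the very residues being monitored. I'd worry more if the substitution stabilised a distant region and left these amides free to open independently.

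Heavy water, pH and temperature can all shift stability, but the titrations and exchange share conditions, so the difference should transfer. The substitution may change intrinsic exchange rates at its own position and the next, which wouldn't move the whole set. Reversibly folding monomers in mildly acidic buffer also give me no particular reason to expect aggregation over nine days.

That leaves the timing. Three half-lives in two days implies about 16 hours for the parent, and hence about 73 hours for the variant, making nine days almost exactly three half-lives. An error of 0.2 kcal/mol either way would change the coverage to roughly two to four half-lives, still enough for a useful fit. Twelve log-spaced spectra should sample those decays adequately, with each HSQC short compared with the half-life.

I expect, with good confidence, that the core amides will slow by about the predicted factor. I would book the schedule as it stands.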